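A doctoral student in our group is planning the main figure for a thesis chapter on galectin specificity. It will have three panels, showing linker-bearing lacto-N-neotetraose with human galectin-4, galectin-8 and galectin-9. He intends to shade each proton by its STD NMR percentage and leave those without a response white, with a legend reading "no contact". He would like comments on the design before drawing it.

That legend would misrepresent galectin-4, which broadens the internal galactose so severely that no STD can be measured. White would imply that it ignores a residue to which the other two galectins give strong STD.

Before drawing, he should overlay the ligand's unfiltered proton spectra with and without each protein, at his STD ratio under identical conditions. Panels without marked selective broadening can keep their shading. For galectin-4, a workable design uses separate symbols for clear STD and for broadening, the latter meaning probable involvement. He should drop that panel's percentages.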